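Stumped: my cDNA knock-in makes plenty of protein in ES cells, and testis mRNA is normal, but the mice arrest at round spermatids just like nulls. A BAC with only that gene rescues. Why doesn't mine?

My best bet is that the mRNA isn't translated properly in spermatids. Many spermatid messages are stored and translated days later under the control of their UTRs, which cDNA constructs often replace or trim. Neither ES cell protein nor testis mRNA tests this, and the BAC retains those controls.

These are the causes I'd consider, in order:

1. The construct lacks the right UTRs or introns, so protein is absent or mistimed. An SV40 or bGH polyadenylation cassette in place of the native 3' end is especially suspect. Restore both testis UTRs and the native polyadenylation site, and keep an early intron.

2. You inserted the wrong isoform. Germ cells often use alternative first exons and splicing, so a somatic cDNA may make a protein that can't do the job. Use the spermatid form, or a minigene if several are needed.

3. The transcript is in the wrong cells or stage, which whole-testis measurements can hide. Restore any deleted intronic regulatory sequence and excise the selection cassette if it's still there.

4. Both the null and knock-in remove an intronic small RNA that the BAC supplies. Check testis small RNA data and restore that intron if so.

The quickest test is to stain staged tubules for the protein, with RNA in situ hybridisation on adjacent sections, comparing knock-in, wild type and null. Add a western at about postnatal day 22 to 25, before the arrest skews cell composition. If the protein normally appears after the arrest point, its absence could be a consequence, so examine knock-in heterozygotes too if you can distinguish the products.

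RNA without timely protein points to translation, while missing spermatid RNA points to transcription. If both look right, use RACE and full-length RT-PCR on wild-type spermatids to find what your cDNA lacks, and suspect any tag absent from the BAC.

The safest fallback is to put your intended change directly into the intact gene by CRISPR, or into the rescuing BAC.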